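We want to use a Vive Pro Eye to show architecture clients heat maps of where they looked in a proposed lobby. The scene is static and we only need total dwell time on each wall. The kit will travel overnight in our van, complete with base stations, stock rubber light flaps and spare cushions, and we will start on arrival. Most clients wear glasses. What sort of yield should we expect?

People tend to ask about tracker latency, which hardly matters for total dwell in a static scene. Your yield depends more on two things competing for the space in front of the eyes. Whichever is softer gives way, and if it settles over a sensor's lighting, measurement can stop while everything looks normal to the user.

The softer item here is the pair of flaps at the base of the headset. Glasses can sweep them onto the lenses and over the infrared illuminators, sometimes leaving the lobby perfectly visible. Together with fog after a cold night, that will probably leave some clients without a map, and you might wrongly decide that their coatings were responsible.

I can't give a percentage, because the evidence for the fixes is informal. With them, expect most glasses wearers to calibrate, but to give blurrier, less accurate maps, with occasional errors of five degrees or more.

Arrive early and run the headset until neither it nor the glasses fog when worn. Turn the flaps down and away from the lenses as you lower it over each client's frames, and check that they stay there. If calibration fails, remove it, check both things and refit.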